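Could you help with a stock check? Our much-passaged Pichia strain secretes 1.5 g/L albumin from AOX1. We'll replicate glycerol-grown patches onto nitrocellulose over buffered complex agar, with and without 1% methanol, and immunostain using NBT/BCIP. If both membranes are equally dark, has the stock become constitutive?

You would be counting an uninduced state as zero output. Things that are nominally off often work a little, and a little can be enough. A mouse gene disrupted by an inserted cassette can spare retinal cells that outright deletion damages, probably because some function survives.

Here, leaving glycerol probably loosens AOX1 repression, the membrane collects albumin for hours, and the stain saturates. You could discard a perfectly regulated stock.

So no. On limited evidence, a strong secretor can stain as darkly without methanol as with 1%. Make an empty-vector strain your negative control, and incubate methanol-free plates separately. Expect a visible dose response only from a weak secretor, at about 0.05–0.2%. To judge your stock's regulation, run Western blots on serially diluted supernatants from induced and uninduced cultures of matched density.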